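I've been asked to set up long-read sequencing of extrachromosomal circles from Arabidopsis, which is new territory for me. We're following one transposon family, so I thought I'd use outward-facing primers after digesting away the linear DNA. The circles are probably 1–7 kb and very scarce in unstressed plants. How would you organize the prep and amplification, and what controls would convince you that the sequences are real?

Your plan suits a single family. I'd use outward-facing PCR for sensitivity, then confirm key findings by rolling circle amplification (RCA), because tandem or nested chromosomal copies can give the same junctions as circles.

Gently extract 1–2 µg of DNA from at least three biological replicates, saving some undigested. Spike in trace amounts of unrelated plasmids of about 3 and 7 kb. Digest with Plasmid-Safe at 37 °C for 24–48 hours, replenishing enzyme and ATP, then heat-inactivate and bead-clean. Aim for at least thousandfold depletion of a single-copy nuclear gene by qPCR.

Place the primers back to back in a conserved region, so products span almost the whole circle. Use a second pair elsewhere to catch deletion variants. For an LTR element, internal primers capture both one-LTR and two-LTR circles but miss solo-LTR circles.

Run triplicate reactions with a long-range proofreading enzyme, allowing extension time for 7 kb and using the fewest cycles that work, probably 25–30. If yield is low or long products are missing, try four rounds of ten cycles before splitting scarce material by size. Between rounds, clean with 1.0× beads, elute in 30 µl and carry 10 µl into fresh mix. Fresh reagents and removal of primer artefacts probably help long templates keep amplifying. This may not carry over to plant circles, so check for the full size range in a positive sample first.

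Pool, clean with 0.6× beads and use nanopore ligation barcoding. Small circles can still be favoured with either schedule, so read counts won't measure abundance.

These controls would convince me:

- A positive sample should work, such as seedlings given 24 hours at 37 °C if your family is ONSEN.
- Extraction blanks and water should stay negative. Prepare unstressed samples away from positives and PCR products.
- Both plasmids should survive digestion, showing that you recover larger circles too.
- Cutting within the expected amplicon before exonuclease treatment should abolish the signal.
- Junctions should recur in independent preparations and be absent from your accession's genome assembly. Rare ones may not recur, so treat those as candidates.

For confirmation, or if PCR yields nothing, run random-primed phi29 RCA at 30 °C overnight, debranch with T7 endonuclease I and sequence. Reads containing several tandem passes of the same unit are strong evidence of a circle. Organellar DNA can swamp these libraries, so pilot one positive and one unstressed sample first.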